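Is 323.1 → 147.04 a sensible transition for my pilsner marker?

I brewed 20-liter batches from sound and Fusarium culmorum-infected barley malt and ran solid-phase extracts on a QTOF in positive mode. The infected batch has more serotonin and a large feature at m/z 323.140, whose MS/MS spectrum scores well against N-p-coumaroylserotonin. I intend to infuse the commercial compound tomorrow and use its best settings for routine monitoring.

Choose the product ion from your pilsner's spectrum. In such beer, this feature can give cinnamoyl at 131.050 instead of coumaroyl at 147.044, despite the serotonin increase and good score. The extra oxygen then lies on the amine half, and your transition could miss it entirely.

If you see 131.050, optimize 323.1 → 131.05 on the extract. Add the commercial compound and watch both channels: a separate 147.04 peak rules out coumaroylserotonin as your marker. Call yours a putative oxygenated cinnamoyl-serotonin derivative. The evidence is limited, so recheck whenever the malt changes.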